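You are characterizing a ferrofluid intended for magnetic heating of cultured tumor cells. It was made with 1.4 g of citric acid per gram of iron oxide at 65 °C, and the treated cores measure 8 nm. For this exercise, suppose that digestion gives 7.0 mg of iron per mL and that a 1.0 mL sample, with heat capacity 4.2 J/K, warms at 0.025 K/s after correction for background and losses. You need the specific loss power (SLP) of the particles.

**1. Which further measurement do you need, and why?**

You need the final fluid's spontaneous moment, which reveals how much magnetic oxide survived. This acid treatment can leave around half the iron as soluble complexes or fragments smaller than about 3 nm. Digestion includes them, although their heat output is negligible.

Seal a known aliquot, freeze it near 250 K and measure moment at fields reaching about 5 T. After subtracting the water and holder signals, fit a line to the high-field points. Its value at zero field is the spontaneous moment, m₀. Avoid using the 5 T reading itself, because paramagnetic iron contributes to it.

**2. If a 50 µL aliquot had m₀ = 1.25 × 10⁻⁵ A·m², what would the SLP be?**

Bare cores of this size have a specific magnetization, σ, near 50 A·m²/kg. The larger bulk value would inflate the answer. The magnetic oxide concentration is

c = m₀/(σ × aliquot volume) = 1.25 × 10⁻⁵/(50 × 5.0 × 10⁻⁸) = 5.0 kg/m³, or 5.0 mg/mL.

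Power is heat capacity times warming rate, or 4.2 × 0.025 = 0.105 W. The heated sample holds 0.0050 g of magnetic oxide, so SLP is 21 W/g. Dividing by 0.70, the oxide's iron fraction, gives 30 W per gram of magnetic iron. Digestion alone would imply 10 mg of oxide and only 10.5 W/g.

**3. How would you verify and report this?**

Compare magnetic with total iron: F = 0.70 × 5.0/7.0 = 0.50. A fraction this low should bring an upward high-field slope and a low-temperature upturn in the field-cooled curve. Also test the same particles without citrate. Unless they give F close to one, reexamine σ and your calibrations.

Quote field amplitude, frequency, σ and F with the SLP, remembering that a 10% error in σ shifts it by 10%. F depends on the preparation, so determine it afresh for your next batch.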